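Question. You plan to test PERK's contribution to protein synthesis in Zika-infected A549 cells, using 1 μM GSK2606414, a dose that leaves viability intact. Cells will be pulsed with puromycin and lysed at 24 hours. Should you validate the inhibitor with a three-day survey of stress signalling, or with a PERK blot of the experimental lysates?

Model answer. Toxicity is the obvious concern, but the cells tolerate this dose. More relevant is that one reagent is being trusted to isolate one process, which misleads if it also moves another that feeds the readout. In Arabidopsis petals, repeated iodide treatment to remove peroxide also raises the superoxide signal, for unknown reasons, leaving shape changes ambiguous.

Such confusion requires the second change to have begun by the time of measurement. GSK2606414 partly lowers IRE1α phosphorylation in this system at 48 and 72 hours, an effect that titration doesn't remove, so longer experiments need phosphorylated and total IRE1α blots throughout. At 24 hours that fall hasn't appeared.

Choose the PERK blot. Run mock and infected lysates, with and without drug, and confirm that treatment removes PERK's slower-migrating band.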